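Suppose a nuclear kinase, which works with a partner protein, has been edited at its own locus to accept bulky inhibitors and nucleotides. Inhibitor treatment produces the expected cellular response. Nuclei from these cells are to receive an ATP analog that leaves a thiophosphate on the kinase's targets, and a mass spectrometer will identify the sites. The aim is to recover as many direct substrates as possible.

Early in the reaction, label per site is roughly L = kEUt, where k is catalytic efficiency, E is active kinase, U is unoccupied substrate and t is time. Detection requires L to exceed a threshold. Successful inhibition shows only a fractional loss of activity, so it cannot guarantee this. Unless specific labeling is already strong and captures known substrates, raise E by expressing additional analog-sensitive kinase in the knock-in. Only assembled enzyme counts, so confirm partner binding by immunoprecipitation. Experimental support is limited, so verify the gain by thiophosphate blot and validate targets at endogenous levels.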